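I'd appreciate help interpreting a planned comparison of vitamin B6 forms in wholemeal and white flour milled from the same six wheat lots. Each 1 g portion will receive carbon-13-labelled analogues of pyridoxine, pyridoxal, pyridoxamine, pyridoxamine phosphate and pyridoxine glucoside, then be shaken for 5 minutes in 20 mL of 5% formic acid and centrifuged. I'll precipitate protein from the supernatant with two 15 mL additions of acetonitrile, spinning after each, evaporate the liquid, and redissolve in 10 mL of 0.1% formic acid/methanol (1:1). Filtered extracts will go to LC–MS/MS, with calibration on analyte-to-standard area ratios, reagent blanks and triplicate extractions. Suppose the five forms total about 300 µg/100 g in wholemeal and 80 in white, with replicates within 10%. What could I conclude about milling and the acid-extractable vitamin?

My first thought is that wholemeal and white flour are different matrices, so I want to know whether the method could create the gap. Bran-rich extracts may suppress ionisation more, and precipitation and evaporation may lose different amounts. But each form has its own carbon-13 analogue, added before extraction, which should share those losses and co-elute with it. The ratios should cancel these effects, leaving nothing close to the nearly fourfold bias needed.

Next I wonder about the five-minute extraction, because a spike cannot correct for vitamin that never leaves the particles. These forms are very water-soluble, though some could remain inside bran cells or bound to protein. That would mostly lower the wholemeal result and understate the difference. To create the gap, fine white flour would have to release its vitamin only about a quarter as efficiently as wholemeal, which seems implausible. The question is also explicitly about the acid-extractable pool.

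Could the forms interconvert during preparation? At roughly pH 2, flour phosphatases and glucosidases should be largely inactive, and brief, unheated formic acid treatment is too mild for much chemical hydrolysis. Modest conversion might blur the profile, but I would not expect it to move the total much. The difference also makes anatomical sense, since B6 is concentrated in the germ and aleurone that milling removes.

I would conclude that white flour from these lots contains about 27% of the wholemeal concentration of the five acid-extractable forms, a reduction of about 73%, or 220 µg/100 g. I would report the paired differences across the six lots, with the forms summed as pyridoxine equivalents on a common moisture basis. I would not call this total or bioavailable B6, since pyridoxal phosphate and other bound forms are unmeasured and the glucoside is only partly available to humans.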